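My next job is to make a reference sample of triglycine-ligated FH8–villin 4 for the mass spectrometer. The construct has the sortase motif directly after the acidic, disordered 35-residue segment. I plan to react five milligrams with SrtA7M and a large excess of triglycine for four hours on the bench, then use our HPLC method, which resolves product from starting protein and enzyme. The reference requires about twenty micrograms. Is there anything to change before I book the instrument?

I should expect an unfinished reaction. This is the junction that ligates slowly despite the tail's disorder, probably on account of the acidic residues next to the motif. That matters when I need most of the substrate converted, or when leftover substrate would end up in the final sample. For such a job I would insert a glycine before the motif, or a ten-residue glycine and serine spacer if I were in a hurry.

Here, though, I need twenty micrograms out of five milligrams, which is an overall yield of 0.4%. Even if I lost half the product during purification, about 1% conversion would cover it. A slow, partial ligation is ample. The HPLC step removes the unreacted protein, so incomplete conversion won't compromise the reference either.

Recloning would cost days to make extra product for which I have no use. I'll keep the direct fusion, run the four-hour reaction, collect the product peak and confirm its intact mass. I can book the instrument now.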